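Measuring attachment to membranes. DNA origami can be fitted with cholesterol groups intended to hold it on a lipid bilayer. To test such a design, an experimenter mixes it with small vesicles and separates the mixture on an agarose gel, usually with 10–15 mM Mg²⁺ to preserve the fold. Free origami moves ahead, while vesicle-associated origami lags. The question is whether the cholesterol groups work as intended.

A lagging band cannot settle this alone, because Mg²⁺ can make origami adsorb without anchors, probably by bridging DNA and lipid headgroups. This occurs with largely single-layer origami and small 7:3 DOPC/DOPE vesicles at 10 mM MgCl₂; its reach beyond those conditions is unknown. The evidence is visual, and laboratories disagree, so each system needs checking.

The essential control is anchor-free origami, run with and without the highest lipid concentration. Run this pair in the usual buffer, without extra NaCl, and again with Mg²⁺ absent from every component.

For the latter, transfer origami through a 100 kDa centrifugal filter exchange into 50 mM HEPES, 500 mM NaCl, pH 7.6, and prepare matching vesicles. Use 1.5% agarose and magnesium-free 0.5× TAE, at 65 V for 1.5 hours in an ice-water bath. Confirm folding by atomic force microscopy and a sharp lipid-free band.

An unshifted control in the usual buffer justifies keeping that buffer. A shift in both calls for another explanation. When only the Mg²⁺ control shifts, measure anchoring without Mg²⁺.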